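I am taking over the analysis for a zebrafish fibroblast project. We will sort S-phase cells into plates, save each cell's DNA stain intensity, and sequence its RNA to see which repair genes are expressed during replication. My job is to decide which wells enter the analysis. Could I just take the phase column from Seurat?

I need to check it first. Scored alone, DNA-verified S-phase CBMS1 mouse stem cells mostly get Seurat's default G1 label, with the scarce S and G2/M calls marking early and late S. Human hTERT-RPE1 gets fewer false G1 calls, and I can't assume either pattern in zebrafish. I'll score a plate and plot the labels against stain intensity. If clearly mid-S cells often read G1, we are affected, and I'll first try assigning phase from recorded DNA content. No well leaves my analysis on its RNA label alone.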